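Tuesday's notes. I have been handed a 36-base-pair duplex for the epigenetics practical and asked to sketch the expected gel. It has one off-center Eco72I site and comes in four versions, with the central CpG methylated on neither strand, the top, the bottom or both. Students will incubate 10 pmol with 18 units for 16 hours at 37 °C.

My instinct is to draw three protected lanes, since the methyl sits right beside the bond that breaks. But that would badly underestimate cutting. We are using 1.8 units per pmol, where one methylated strand gives only partial protection. Neither the catalog's sensitivity label nor arithmetic showing a modest enzyme excess can justify drawing those lanes intact.

I will sketch complete cleavage for the unmethylated duplex and an almost untouched band for the doubly methylated one. Each hemimethylated lane gets both substrate and products, with very roughly half cut.

That half rests on thin evidence, so I need a rehearsal with our own four duplexes. I will confirm that the two extremes behave, then divide product signal by total lane signal for each hemimethylated version. A 20% polyacrylamide gel with 8 M urea will resolve the fragments. It also scores nicked strands as cut, so I will add a native gel before claiming double-strand breaks.

If the timetable forces a shorter incubation, I must measure again. Half cut does not mean half the rate, because the unmethylated reaction has already finished.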